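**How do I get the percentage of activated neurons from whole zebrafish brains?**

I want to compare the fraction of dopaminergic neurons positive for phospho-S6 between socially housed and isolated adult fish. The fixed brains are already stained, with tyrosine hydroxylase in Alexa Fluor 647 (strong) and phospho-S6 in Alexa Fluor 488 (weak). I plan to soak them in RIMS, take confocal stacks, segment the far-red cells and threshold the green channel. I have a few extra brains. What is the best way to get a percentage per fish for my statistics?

**Accepted answer**

Settle the mounting medium before counting, because it can change your numerator. RIMS holds roughly 80-88% w/v iohexol, which suppresses the fluorescence of xanthene dyes, Alexa Fluor 488 among them. Your strongly labelled cell bodies will still be found, while borderline green cells may be scored negative. If one group has more borderline cells, the group difference is distorted too. Antifade probably won't recover them.

Less iohexol means less dimming. OPTIClear cuts it to 32% and uses other ingredients to reach a refractive index of 1.47-1.48.

1. Stir 2.05 mL 2,2'-thiodiethanol, 2.0 g N-methylglucamine and 3.2 g iohexol into a small amount of water. Add HCl to reach pH 7-8, then water to reach 10 mL.
2. Record shallow green cells in your extra brains in PBS. Equilibrate some brains in RIMS and others in OPTIClear. For the latter, use at least three tissue volumes at 37 °C with gentle mixing. Six hours generally handles a millimetre, but thicker brains may need longer.
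3. Find the same cells and record them with unchanged settings. Subtract background from each reading, then divide the medium value by the PBS value to get the share retained.
4. Examine contrast at your deepest cell cluster, and look again after the delay you expect on imaging day. Pick the brightest option that shows that cluster. Support for OPTIClear rests largely on dye tests and human tissue, so this check matters for fish.
5. Give both groups the same medium and immersion time. Mount in that liquid, scan promptly, and keep the brains in PBS afterwards.
6. Set one threshold from identically mounted controls lacking the phospho-S6 primary. Calculate 100 × double-positive cells / tyrosine hydroxylase-positive cells, and treat each fish as one replicate.

Even OPTIClear sacrifices some green signal, so report the result as the percentage detectably positive.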